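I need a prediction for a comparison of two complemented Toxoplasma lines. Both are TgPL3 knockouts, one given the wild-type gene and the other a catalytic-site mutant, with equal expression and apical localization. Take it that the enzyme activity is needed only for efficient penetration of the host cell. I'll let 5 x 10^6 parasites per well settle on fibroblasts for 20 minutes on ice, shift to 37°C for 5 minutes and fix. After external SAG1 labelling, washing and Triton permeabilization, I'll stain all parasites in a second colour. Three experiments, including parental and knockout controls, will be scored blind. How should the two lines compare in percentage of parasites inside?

If this comparison misled you despite good controls, I would look first at the washes, because you only count parasites that remain on the monolayer. Your percentage is the number inside divided by the number inside plus those still attached outside. A line that attached poorly could lose its external parasites and appear to enter efficiently, while an unusually sticky line could appear defective. Normal parental and knockout results would not exclude such a peculiarity in the mutant.

For that to create or cancel the difference, however, the lines would need substantially different retention. For example, if 60 of 100 attached wild-type parasites entered against 20 of 100 mutants, you would need to lose about five sixths of the external mutants selectively to make the scores equal. You have specified that catalysis matters only for penetration, and expression and localization match, so there is no good basis for that. Parasites stalled at entry should mostly remain attached and be fixed there. Some loss of loosely bound parasites from both lines could alter the size of the gap while preserving its direction. Recording total parasites per field from the same images would reveal a large imbalance.

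The other possibility is that a slow mutant catches up before fixation. Penetration itself takes only tens of seconds, but warming and initiation occupy part of your five minutes, and parasites do not all start together. This short pulse is well suited to showing inefficient entry, and catching up would be a much greater concern with a long incubation.

You should see a lower percentage inside for the catalytic mutant, probably close to the knockout, while the wild-type complement should be close to the parental line. The mutant will have a larger share of doubly stained, external parasites. Some will still enter, and the size of the reduction depends on how strongly penetration relies on the activity.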